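A bulk measurement overstates any single ingredient when other ingredients register in it too.

Cell biologists estimate formation of non-infectious virus-like particles from the amount of Gag protein that sediments out of culture fluid. A mutant unable to build proper particles may still score well, probably by shedding clumped protein on bits of membrane. A real defect is then hidden.

A balance is just as undiscriminating. The arginine-rich histone sold from calf thymus is customarily regarded as H3, but other histones can make up most of its weight, and H3 gets credit for their effects. In neither example does the total reveal its own composition.

Exercise.

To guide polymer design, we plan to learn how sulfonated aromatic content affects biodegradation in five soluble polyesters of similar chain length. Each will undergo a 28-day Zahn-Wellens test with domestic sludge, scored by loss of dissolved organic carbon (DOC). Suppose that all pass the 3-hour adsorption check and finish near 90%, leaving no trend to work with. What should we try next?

Solution. Earlier sampling might separate the curves, but it would still merge every way of leaving solution. Equal totals can conceal very unequal shares. Like the pellet and the powder, lost DOC may be padded, in this case probably by aromatic fragments adhering to sludge or glass. The least degradable polymers would be flattered most, and we might conclude that aromatic content does no harm. With so few polyesters examined, this remains a possibility to test.

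The 3-hour check precedes most fragment release, so it cannot exclude this. No microscope or protein analysis applies here; the selective readout is respiration. Rerun the series in replicate sealed bottles with CO₂ traps, blanks and controls, at 400 mg/L solids and 125 mg/L test carbon. Measure oxygen uptake and DOC in the same bottles over 28 days. Divide net uptake by each polymer's own theoretical oxygen demand, and plot that against aromatic content.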